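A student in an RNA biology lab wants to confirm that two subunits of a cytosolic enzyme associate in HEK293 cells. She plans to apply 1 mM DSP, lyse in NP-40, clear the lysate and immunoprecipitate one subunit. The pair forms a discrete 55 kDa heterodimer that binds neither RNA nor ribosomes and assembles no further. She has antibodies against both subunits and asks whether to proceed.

Pull-downs from cleared lysate recover only what stays soluble after crosslinking.

**When does that require unusually little DSP?** Baits in large RNA-protein assemblies may pellet at standard doses. For an FMRP fragment, start about 100-fold lower, near 10 µM, and titrate across 0.5–100 µM.

**Does that concern apply here?** It does not, because her small, discrete dimer belongs to no large assembly that DSP could tie into a network.

**What should she do?** She should use 1 mM for 30 minutes at room temperature, quench, and immunoprecipitate with her usual controls.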